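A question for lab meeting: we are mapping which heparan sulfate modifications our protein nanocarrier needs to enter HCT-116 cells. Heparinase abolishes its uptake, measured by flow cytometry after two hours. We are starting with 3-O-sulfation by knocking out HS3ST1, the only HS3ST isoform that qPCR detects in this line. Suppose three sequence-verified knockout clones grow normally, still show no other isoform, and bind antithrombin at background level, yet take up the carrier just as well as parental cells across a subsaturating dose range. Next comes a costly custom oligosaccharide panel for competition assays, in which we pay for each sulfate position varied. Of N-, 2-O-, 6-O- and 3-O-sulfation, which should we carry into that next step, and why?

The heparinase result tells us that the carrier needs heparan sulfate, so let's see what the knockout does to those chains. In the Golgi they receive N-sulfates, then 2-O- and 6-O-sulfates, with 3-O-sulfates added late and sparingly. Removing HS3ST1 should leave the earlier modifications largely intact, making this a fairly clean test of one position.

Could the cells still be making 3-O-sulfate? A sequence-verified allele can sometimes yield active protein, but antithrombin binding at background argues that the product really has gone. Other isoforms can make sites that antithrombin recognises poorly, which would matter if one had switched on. Would one even need to switch on? An enzyme whose message lies below the qPCR limit might have been working in the parental cells all along. If the carrier used its products, deleting HS3ST1 would abolish antithrombin binding and leave uptake untouched, exactly as you describe. Three clones would agree, and so would every dose. Your observations cannot separate that situation from true independence of 3-O-sulfate.

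Logic establishes that risk, but not its size. Experimental evidence, limited as it is, suggests that the antithrombin-type structure can vanish while the larger share of measured 3-O-sulfated structures stays. One could not predict that from the facts given, and a weakly expressed isoform is only one possible explanation. Measuring 3-O-sulfated tetrasaccharides by LC-MS/MS in parental and knockout cells would show what yours retain.

Keep N-, 2-O-, 6-O- and 3-O-sulfation in the panel. The first three are untested, and for the fourth you have excluded only the sites that depend on HS3ST1. Include a charge-matched comparison so that an extra sulfate is not mistaken for positional specificity. I am confident that dropping 3-O-sulfation would be premature, without predicting that it will prove essential.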